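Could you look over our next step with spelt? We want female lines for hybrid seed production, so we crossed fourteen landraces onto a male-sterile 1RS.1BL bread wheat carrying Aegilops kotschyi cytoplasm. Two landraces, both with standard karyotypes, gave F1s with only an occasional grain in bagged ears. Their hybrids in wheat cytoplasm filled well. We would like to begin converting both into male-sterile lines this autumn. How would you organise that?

I would first establish whether those two really lack effective Rf(multi). An almost barren F1 can conceal a sound restorer, which would reappear during conversion and make your females shed pollen. Good filling in wheat cytoplasm cannot exclude this.

This autumn, use each F1 as the seed parent with your bread wheat's 1RS.1BL maintainer. Sow twice as many progeny as you want to score, and use markers to retain those carrying spelt 1BS opposite the translocation. Raise them with a proven one-dose restorer, the sterile line and wheat-cytoplasm checks. Bag ears before flowering, then divide grains by spikelets for every plant.

A family that performs like the one-dose check, usually near two grains per spikelet, has a working restorer, and I would drop that landrace as a prospective female. If a family remains barren, confirm this through more backcrosses and with a second tester before committing to it.

I expect fertility to return, but that expectation comes from a narrow range of material, and your spelts may differ. Because background may matter, also test each planned hybrid combination directly.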